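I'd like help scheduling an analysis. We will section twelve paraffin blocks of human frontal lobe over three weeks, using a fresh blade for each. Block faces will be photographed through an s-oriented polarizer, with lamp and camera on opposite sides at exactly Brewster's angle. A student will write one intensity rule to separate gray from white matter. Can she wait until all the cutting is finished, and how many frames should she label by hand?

Before counting frames, notice that an irreversible acquisition rests on a setting chosen for what it rejects. Such a setting can remove the background beautifully and still leave little of the difference you hope to measure. Extra labeling is a poor substitute for that difference.

Your geometry suppresses buried tissue, but it also gives weak gray/white contrast and prominent knife lines. The mirror reflection probably records mostly the finish of the wax, drowning out the tissue. Her rule could end up following blade marks, and she would find out when no faces remained to photograph again. The labeling effort can't be estimated until you have usable images.

So bring her in on the first day, and reserve a lighting session before the series. On one face containing both tissues, keep the camera and polarizer fixed and try the lamp at several positions a few degrees higher, aimed down at the block. Take the position with the clearest anatomy and negligible buried tissue. Don't keep raising it to erase the stripes, because deeper structures will come back into view.

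Secure the lamp, and only then let her label frames and write the rule, identifying each tissue anatomically. Gray and white can swap brightness order between exact and offset lighting, so have her recheck the rule after any adjustment during the three weeks.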